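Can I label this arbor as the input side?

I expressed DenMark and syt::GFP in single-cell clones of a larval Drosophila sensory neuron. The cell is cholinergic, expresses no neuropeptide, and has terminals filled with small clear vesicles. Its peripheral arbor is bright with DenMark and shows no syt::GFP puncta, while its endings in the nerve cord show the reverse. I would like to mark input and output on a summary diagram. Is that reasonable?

Best answer: Yes. A lack of syt::GFP can mislead in peptidergic neurons, where the reporter may mostly follow dense-core vesicles and overlook clear-vesicle synapses on other branches. Your cell makes no peptide, and the terminals that light up are filled with clear vesicles, so the reporter is marking the pool you care about. The usual reading applies, and it fits the strong polarity typical of sensory neurons. Mark the peripheral arbor as input and the nerve cord endings as output, and name both markers in the legend.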